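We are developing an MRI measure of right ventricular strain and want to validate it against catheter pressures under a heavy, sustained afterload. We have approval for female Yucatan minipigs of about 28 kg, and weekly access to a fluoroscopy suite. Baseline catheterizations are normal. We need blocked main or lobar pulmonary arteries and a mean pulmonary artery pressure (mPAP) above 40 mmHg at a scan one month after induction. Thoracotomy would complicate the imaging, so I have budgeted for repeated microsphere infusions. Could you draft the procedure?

Use long silk strands instead. Microspheres lodge peripherally and usually leave mPAP below your target, even with short silk pieces added. Long strands form lasting, fibrin-coated plugs in large arteries, probably by tangling, and need no clot, beads or drugs.

1. For each session, cut 30 strands of sterile size 0 silk to 15 cm. Expect to use 15–30. Do not shorten them.
2. Ventilate the anesthetized pig with room air at normocapnia, so that vascular tone does not distort readings.
3. Advance a long 6 Fr sheath into one pulmonary artery. Replace its valve with a Y-connector and insert a thin catheter to record pressure during injection.
4. Load one strand into a 10 mL syringe of saline and flush forcefully. Repeat singly, allowing about an hour.
5. Treat one side per week: left, right, then left. On the right, inject beyond the cranial lobe branch, which must stay open for redirected flow.
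6. Stop when mPAP exceeds 40 mmHg in the first session, 45 in the second or 50 in the third. Stop earlier if cardiac output falls, mean systemic pressure drops below 60 mmHg, or angiography shows complete occlusion.
7. Scan and catheterize four weeks after the last session. Aim for mPAP near 50 mmHg and resistance around 10 Wood units. Because wedge pressure may mislead, calculate resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output.
8. Confirm proximal plugs by angiography and necropsy, and examine the spared lobe for arteriolar medial thickening. If pressure is low, locate the silk before adding another insult.

The evidence is thin and confined to young males, so check pressure and plug position in a few of your female minipigs first. Allow for deaths from acute right ventricular failure despite the stopping rules. Expect survivors to have a compensated ventricle without fibrosis at your scan.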